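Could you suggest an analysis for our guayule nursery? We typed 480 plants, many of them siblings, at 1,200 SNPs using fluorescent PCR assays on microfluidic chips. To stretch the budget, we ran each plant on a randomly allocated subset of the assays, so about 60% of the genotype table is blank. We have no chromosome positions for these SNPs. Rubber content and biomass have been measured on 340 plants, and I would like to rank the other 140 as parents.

Start with random forest imputation, and judge it by how well you then predict rubber and biomass. Filling so many blanks with marker averages makes every plant look average, blurring the relationships your ranking depends on.

1. Combine all 480 plants, leaving out the traits. Retain SNPs up to about 70% blank and initialize gaps with marker means.
2. Beginning with the most complete SNP, regress each one's observed calls on the others using 100 trees. Replace its gaps with unrounded predictions.
3. After each cycle, calculate sum((new − old)²)/sum(new²). At its first increase, take the preceding table. Run at most ten cycles.
4. Cross-validate GBLUP with this table and a mean-filled one, using the same repeated folds. Pick the better table for each trait, checking within subpopulations too.

If you hide known calls, their median recovery R² may be almost zero. Carry on regardless, because weak information may add up across SNPs, and forests tend to help most when gaps are heaviest. The evidence comes from cereals, so step 4 must establish whether guayule benefits.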